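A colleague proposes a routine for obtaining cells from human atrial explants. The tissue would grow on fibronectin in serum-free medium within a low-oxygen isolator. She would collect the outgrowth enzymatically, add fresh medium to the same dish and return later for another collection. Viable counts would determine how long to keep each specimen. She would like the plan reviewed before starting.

Harvest counts come from cells that emerge and remain attached, so they can fall while the tissue is still releasing cells. Under her conditions, refeeding gives very little after a normal first collection, probably because the enzyme removes the coating. Her counts could then condemn useful explants.

She should follow the first collection with 30 minutes of 10 µg/mL fibronectin in saline on the culture surface, then replace it with complete serum-free medium. This produces a robust second harvest. With that step added, the plan should go ahead.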